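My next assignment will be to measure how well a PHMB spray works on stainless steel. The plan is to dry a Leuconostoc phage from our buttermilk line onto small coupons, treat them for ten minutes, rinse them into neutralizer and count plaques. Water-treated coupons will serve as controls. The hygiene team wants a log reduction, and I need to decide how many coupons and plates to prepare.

I'll need enough for a time course and full dilution series. PHMB can give erratic titers with some dairy phages in suspension, making a single plate misleading. That isn't established for this phage or for steel, so I'll design the run to reveal it if it happens.

I'll dry equal inocula on the coupons, loading enough phage that a four-log drop from the water control would still be countable. Separate replicate coupons will get spray or water for 2, 10, 20 and 30 minutes, with spray strengths on either side of the label dose as well as at it. The water coupons will account for drying and recovery losses and show me ordinary scatter.

At each time, I'll recover the coupon and its liquid into a measured volume of neutralizer, always agitating the same way. My first recipe to try is 3% Tween 80, 3% sodium thiosulfate, 0.3% L-cysteine and 0.3% L-histidine in M17 broth.

In parallel, I'll give neutralized spray and plain water the same dose of phage. Active PHMB carried onto a plate might suppress plaques and pass for kill on the steel. A clear deficit from the spray means reworking the neutralization and repeating. Should that check prove impossible, I'll list survivors and leave out any kill figure.

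Next come double-layer plates of every tenfold dilution, including those beyond the first one I expect to be clear of plaques. I'll convert each count on its own, expressing dilution as a fraction:

PFU per coupon = plaques × total recovery volume in mL ÷ (mL plated × dilution).

The step that matters most is laying these values side by side. Dilutions of one rinse should agree, and longer exposures shouldn't leave more phage, within the variation among water coupons. If both hold, I'll send the team log₁₀(control ÷ treated) at ten minutes, described as a loss of plaque-forming units. If either fails, I'll take the highest well-supported value from ten minutes or longer and report only that at least that many survived per coupon.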